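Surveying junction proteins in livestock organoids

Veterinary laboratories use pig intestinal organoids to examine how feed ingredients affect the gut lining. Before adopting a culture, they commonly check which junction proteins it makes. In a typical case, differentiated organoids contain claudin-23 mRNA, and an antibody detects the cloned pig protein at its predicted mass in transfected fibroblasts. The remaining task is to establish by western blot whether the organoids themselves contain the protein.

Leave the expected band position open, probe the full membrane, and identify the protein by removing it from the organoids. Use a gradient gel and a transfer that retain proteins from roughly 15 to 250 kDa. Load a knockout beside its matched control, or two independent knockdowns beside a non-silencing control, keeping differentiation the same throughout. Accept the bands that are lost with depletion, and confirm that staining at cell junctions fades as well.

Looking only opposite the fibroblast band is unreliable because epithelial claudins assemble with one another, and some assemblies resist SDS. Human claudin-23, for example, has a monomer of about 32 kDa but can appear near 130 kDa in colonic cells. A worker who trims away or disregards the upper lane may thus record an expressed protein as missing.

The human value has limited support and may not carry over to pigs, and many native claudins do run as monomers. Record whichever mass the depletion supports, together with the lysis, reduction and heating conditions. Dividing it by the monomer mass gives only a rough subunit count.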